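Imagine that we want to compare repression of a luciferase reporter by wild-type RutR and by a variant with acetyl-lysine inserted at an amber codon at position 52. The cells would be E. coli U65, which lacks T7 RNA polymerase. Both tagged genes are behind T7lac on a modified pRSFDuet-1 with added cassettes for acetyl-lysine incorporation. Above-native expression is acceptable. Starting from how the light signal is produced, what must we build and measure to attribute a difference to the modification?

The light signal depends on how much RutR is present, how active each molecule is, and any effect of the inducer itself. Write it as R = f(P, a, I), where P is abundance, a is activity and I is the IPTG dose. To learn about a, we must match P and control for I.

The promoter's design suggests that P should be zero or a fixed leak, which would call for a new vector. In U65, however, this modified plasmid makes above-native RutR, and P depends on I. Host polymerase might transcribe through the lac operator from the backbone or the added cassettes. That explanation is conjecture, and the argument needs only the measured dose response.

So measure P first. Grow cultures at 0, 3, 10, 100 and 1000 µM IPTG, harvest at OD600 0.6, and immunoblot beside an empty vector. Calculate P = (RutR band − empty-vector background) / total protein in the lane. A strain with the same tag on chromosomal rutR gives the native reference.

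If P is graded and sufficient, keep the plasmid. If it is flat, keep it only if that value suits the assay. If it is undetectable, too low, or too high at zero IPTG, change the promoter or vector.

Equal I does not imply equal P. In this system, wild type at 10 µM reaches about the level of the position-52 variant at 1 mM. To find your own pairing, fix the variant at 1 mM and blot wild type at 0, 3, 5, 10 and 15 µM. Choose the dose at which P(wild type) ≈ P(variant).

Matching P has now made I unequal. Therefore measure the reporter with empty vector at both doses, and compare each construct with its own control. Uninduced cells cannot replace these controls, because P need not be zero there.

Run the luciferase comparison at the matched doses, and interpret only that comparison as a difference in activity.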